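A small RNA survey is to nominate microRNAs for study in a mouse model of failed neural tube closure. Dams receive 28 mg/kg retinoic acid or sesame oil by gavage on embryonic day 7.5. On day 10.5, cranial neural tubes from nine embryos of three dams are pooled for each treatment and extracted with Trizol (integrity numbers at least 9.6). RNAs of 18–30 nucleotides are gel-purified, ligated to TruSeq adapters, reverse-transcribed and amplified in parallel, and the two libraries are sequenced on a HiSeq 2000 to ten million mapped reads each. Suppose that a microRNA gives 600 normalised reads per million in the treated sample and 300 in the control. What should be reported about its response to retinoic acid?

At ten million mapped reads per library, the two values correspond to about 6,000 and 3,000 reads. Counting error is roughly the square root of each count, giving about 2% uncertainty in the ratio, which is tiny beside a doubling.

With only one library per condition, could library preparation have produced the difference? Adapter ligation can favour some microRNAs over others many times over, but that preference depends on sequence and structure. Here the same sequence meets the same adapters in both samples, so the bias largely cancels in the ratio. The same holds for amplification carried out in parallel. Both RNA preparations are intact, and a microRNA this abundant enters PCR as many molecules, leaving little room for chance amplification effects. Residual variation between preparations might be roughly 10–30%, well short of twofold. The difference is therefore very likely to be present in the two RNA pools.

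Each pool averages nine embryos from three litters, which suits a survey intended to nominate candidates. It gives no estimate of variation between litters, so the fold change is reported descriptively, without a P value for the treatment effect.

The microRNA should be reported as about twofold higher in relative abundance in pooled day 10.5 cranial neural tubes after retinoic acid (600 versus 300 reads per million, log2 fold change of 1, one pool per condition), and nominated for further study.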